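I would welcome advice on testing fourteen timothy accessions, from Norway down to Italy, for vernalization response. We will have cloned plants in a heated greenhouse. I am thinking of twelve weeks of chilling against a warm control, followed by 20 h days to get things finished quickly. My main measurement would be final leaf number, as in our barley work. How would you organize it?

Change both the measurement and the lamp timer. Leaf number in most greenhouse timothy clones is almost unaffected by chilling, even where heading takes little more than half as long, so your barley test would miss responders. Score heading instead. Use 16 h days, because 20 h can conceal a need for cold, and dropping to 12 h would stop flowering altogether.

Give vegetative plants their twelve weeks at 6/4 °C in 8 h days, with controls at 20/15 °C in 12 h days. Include known northern and southern references. Transfer everything together and follow it for about 100 days at 20/15 °C.

Take heading dates and keep a separate tally of plants without heads. Mark main and side tillers as vegetative, elongating or generative, since your unchilled Norwegian plants may well make headless stems. Repeat the trial, and save 20 h for a separately reported retest of accessions that never head.

Report each accession at 16 h as cold-requiring if heads appear only after chilling, facultative if chilling brings earlier or more heading, or unresponsive if both runs show no benefit.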